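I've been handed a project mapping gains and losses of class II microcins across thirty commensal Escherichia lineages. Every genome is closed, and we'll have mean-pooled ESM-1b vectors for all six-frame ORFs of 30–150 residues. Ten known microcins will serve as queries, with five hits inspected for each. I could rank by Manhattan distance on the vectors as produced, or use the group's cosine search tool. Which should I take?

Assembly gaps are the familiar source of false gene losses, but these genomes are closed. The options differ in what they retain: one responds to both magnitude and direction, the other to direction only. Dropping a property is harmless if it's noise, but if it helps identify a rare class, members can sink among thousands of unrelated candidates.

I couldn't tell from geometry alone which applies here. What is known is that cosine can miss a true microcin at genome scale with every query, while unnormalized distances recover it. Magnitude is a plausible but unverified reason. On my tree, each such miss could become a loss that never happened, or split one acquisition into several.

I'll take Manhattan, summing absolute coordinate differences and sorting upward, with no rescaling beforehand. Raw Euclidean distance should give much the same answer. Given the mixed results elsewhere, I'll first run both of my options on whole genomes with known microcins, remove self-matches, and look for top-five recovery. Cosine gets used only if it does at least as well, and no branch gets marked as a possible loss until the chosen pipeline has passed.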